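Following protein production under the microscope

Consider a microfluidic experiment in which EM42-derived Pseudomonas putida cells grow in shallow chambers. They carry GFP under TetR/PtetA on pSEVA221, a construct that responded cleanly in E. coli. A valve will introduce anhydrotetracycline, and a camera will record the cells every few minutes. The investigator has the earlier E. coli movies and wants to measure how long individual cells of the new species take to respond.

A response time exists only if the cells begin in an off state. In this host, expect the cassette to be almost fully on already, with about 1-fold induction. Neither low copy number nor good repression in E. coli guarantees control. Normalizing each trace to its first frame conceals the problem, because a permanently bright cell then resembles one that never expresses.

Begin by imaging reporter and empty-vector cells of both species at identical, nonsaturating settings. Use separate chambers with zero and 0.5 µM inducer, and record at zero, one and two hours. From median cell intensities, calculate (induced − empty)/(uninduced − empty).

Overlapping distributions well above the empty-vector signal, with a ratio near one, indicate constitutive expression. Replace or retune the regulator before measuring delays. Try intermediate doses only if the distributions separate.

This loss of control is unexplained, and the evidence covers one cassette, lineage and dose. Results vary among laboratories, and other Tet designs, some also called TetR/PtetA, are inducible in P. putida. Always test the exact cassette and backbone.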